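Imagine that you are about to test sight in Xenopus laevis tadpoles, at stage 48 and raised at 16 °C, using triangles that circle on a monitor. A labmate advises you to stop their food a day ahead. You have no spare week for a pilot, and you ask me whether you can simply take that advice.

Yes, you can. Tadpoles that have eaten their fill often won't swim enough to show you a direction, and your stage, temperature and display are exactly those for which a 24-hour fast works. This is knowledge from practice, so don't write that the fast is essential or that 24 hours is ideal. You would check it if you changed those conditions.

The same practical experience says that hungry tadpoles fail at learning to avoid red light, so for that task you feed just before and all through training. For your triangles, fast all groups alike and go ahead.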